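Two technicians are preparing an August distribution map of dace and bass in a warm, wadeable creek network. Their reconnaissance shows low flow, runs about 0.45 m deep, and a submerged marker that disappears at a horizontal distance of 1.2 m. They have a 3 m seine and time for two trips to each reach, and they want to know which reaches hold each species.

Each independent trip detects a resident species with probability p, so two trips miss it with probability (1 − p)². With trips fixed, the method must raise p.

Reduced clarity depresses p for nets and snorkelers alike, whereas deeper water, to roughly 0.4 m, benefits snorkelers alone. Snorkeling's frequent two- to threefold advantage for these open-water fishes therefore need not vanish near 1 m visibility. Hypothetically, doubling p from 0.3 to 0.6 cuts misses from 49% to 16%.

Hence they should snorkel these reaches, switching to capture if visibility drops below 1 m.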